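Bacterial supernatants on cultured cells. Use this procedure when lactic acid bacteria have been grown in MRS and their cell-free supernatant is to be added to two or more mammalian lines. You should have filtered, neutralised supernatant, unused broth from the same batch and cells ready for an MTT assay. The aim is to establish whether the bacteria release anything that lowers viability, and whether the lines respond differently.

1. Run a pH-matched, broth-only dose curve on every line under your assay conditions. Doses do not transfer: a day in about 3% MRS can cost BEAS-2B half its signal, whereas H69 withstands around tenfold more before losing as much.

2. Include 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625%, with supernatant diluted alike, because the usable BEAS-2B range may lie entirely under 1%. Add doses approaching 40% for hardy lines.

3. Subtract blanks and express readings as percentages of untreated cells, so that broth damage stays visible. Cap each line's dose at the highest broth concentration retaining about 90%. Always measure this cap, since tolerance is known for few lines and may shift with culture conditions.

4. Take the ratio of supernatant viability to broth viability only under the cap. A matched control cannot recover a bacterial effect from cells that broth has already overwhelmed.

5. Make comparisons between lines at a shared dose under the lowest cap, so that unequal broth tolerance does not pass for bacterial selectivity.

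6. Show both curves, because overlap means that no additional bacterial toxicity has been demonstrated.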